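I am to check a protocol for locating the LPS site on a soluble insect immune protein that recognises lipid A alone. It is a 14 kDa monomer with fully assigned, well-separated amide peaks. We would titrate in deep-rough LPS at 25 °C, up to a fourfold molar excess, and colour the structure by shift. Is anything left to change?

Peak overlap would be the usual concern, but this spectrum is well resolved. I'm less comfortable about relying on an excess of something that hardly dissolves. Occupancy follows the accessible concentration, whatever the label on the tube says. If little of the rough LPS is available, the shifts will be too small, and I could miss a real site altogether.

That can happen with E. coli transport proteins, detergent or no detergent. For an insect protein it is only a possibility, which I can test by seeing whether smooth LPS moves peaks that rough LPS leaves alone.

So smooth LPS goes in first. The protein needn't recognise the O-antigen to benefit from the better dispersal it brings. I'll begin near 0.1 mg/mL in matched, detergent-free buffer and aim for 0.8, the dose that gives transport proteins small, unsaturated shifts. Mine might instead behave like proteins whose domains lose signal at 0.2–0.5 mg/mL, probably through micelle binding, which would identify a domain but no site. I'll therefore measure intensities against the free protein at each step, and add more only while they hold.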